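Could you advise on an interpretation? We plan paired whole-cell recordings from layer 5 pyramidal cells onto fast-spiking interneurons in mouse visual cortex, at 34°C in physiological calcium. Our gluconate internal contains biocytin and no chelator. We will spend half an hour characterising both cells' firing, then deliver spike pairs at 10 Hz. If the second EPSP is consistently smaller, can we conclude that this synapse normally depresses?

Most reviewers would ask whether high bath calcium exaggerated the depression, but yours is physiological. I would look instead at how long the cells are exposed to the recording apparatus before you measure. A tool in contact with living machinery can move it to a new operating state, which then gets described as normal. The stain SiR-actin does this to HeLa cells, distorting the outlines it is meant to reveal, probably by stabilising their filaments.

Your pyramidal cell will have exchanged contents with its pipette for half an hour. At rat somatosensory layer 5A connections at room temperature, this appears to raise release probability even without chelator. EPSPs nearly double over 20–30 minutes, while failures and paired-pulse ratio fall. If yours behave similarly, you could call a mildly facilitating synapse depressing. That is only a suspicion, since even the equivalent rat layer 2/3 connection stays stable.

To settle it, log both break-in times and start spike pairs immediately, repeating every 7–10 seconds for 50 minutes. Compare amplitude, failures and ratio between the first and last ten minutes. If they drift, hold the interneuron for at least 45 minutes and patch a fresh pyramidal partner, then try the converse in separate experiments. Whichever replacement restarts the drift marks the likely source. Report both windows, and call the depression native only if it is already present early.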